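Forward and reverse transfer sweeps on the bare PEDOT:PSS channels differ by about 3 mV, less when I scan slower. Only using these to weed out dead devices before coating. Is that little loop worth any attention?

No, 3 mV is negligible for this purpose. A small loop that shrinks at slower scan rates is what you'd expect from ions taking a moment to enter and leave the film.

Pick one convenient scan rate, run two or three cycles to let the channel settle, and keep the last. Pass devices that have a sensible drain current, clear modulation and a gate current far below the channel current. Reject those that are open, shorted or well out of line with the rest of the batch.

Save the curves as your baseline for comparison at the same settings afterwards, and go ahead with the coating.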